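What does a shared protocol actually hold equal? Lung cells isolated from tissue need companion fibroblasts in culture, yet those companions erode the identity of lung cells derived from stem cells. Growing both with fibroblasts therefore understates how good the derived cells can be.

In simulations of ion binding, scaling every charge by the same conventional factor can treat magnesium adequately while underbinding calcium, probably because bound calcium holds more of its charge. Both protocols equalise the setting while leaving its suitability unequal.

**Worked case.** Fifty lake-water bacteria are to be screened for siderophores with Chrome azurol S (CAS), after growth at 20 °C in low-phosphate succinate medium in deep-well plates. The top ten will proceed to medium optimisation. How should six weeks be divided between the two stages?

This schedule eliminates dissimilar candidates under one condition, penalising those least adapted to it. Succinate, like the fibroblasts or the scaling factor, may depress particular scores, and later optimisation cannot rescue discarded strains.

Among soil bacteria, succinate alone or glucose alone can make a strong producer appear negative. For lake isolates this is a suspicion, which parallel cultures should settle. Give the first four weeks to screening on succinate, 20 mM glucose and, if feasible, 5 mM benzoate. Begin by testing about 70 mM phosphate on several isolates, since lowering it can cut a soil strain's yield almost threefold. Dilute those supernatants and their blank fivefold in water for CAS. Only then select ten, by their best titers.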